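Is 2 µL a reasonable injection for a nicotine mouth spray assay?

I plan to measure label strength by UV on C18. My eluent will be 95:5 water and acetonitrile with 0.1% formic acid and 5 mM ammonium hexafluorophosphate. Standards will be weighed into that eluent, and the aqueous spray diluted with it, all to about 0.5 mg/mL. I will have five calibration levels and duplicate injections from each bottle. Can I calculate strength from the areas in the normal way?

Yes, your preparation suits that eluent.

There is a similar arrangement in which a small injection does go wrong. When an acidic, mostly aqueous eluent contains just 5 mM hexafluorophosphate, a single microlitre of 1 mg/mL nicotine in methanol produces misshapen peaks on C18, and their shape differs between injections. Anyone working that way needs to raise the salt to 20 mM, drop to 0.5 µL or make the solutions in mobile phase.

You are already doing the last of these, for both the standards and the spray. Nicotine dissolved in mobile phase gives reproducible peaks at 5 mM, even as the injection volume goes up. Nobody has established how far up it can go, but that is no reason to redesign a 2 µL assay. Extra salt would lengthen retention to address a problem you have already avoided.

Run your normal system suitability injections, fit area against concentration and multiply each sample result by its dilution factor. Keep the eluent, diluent and volume as planned.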